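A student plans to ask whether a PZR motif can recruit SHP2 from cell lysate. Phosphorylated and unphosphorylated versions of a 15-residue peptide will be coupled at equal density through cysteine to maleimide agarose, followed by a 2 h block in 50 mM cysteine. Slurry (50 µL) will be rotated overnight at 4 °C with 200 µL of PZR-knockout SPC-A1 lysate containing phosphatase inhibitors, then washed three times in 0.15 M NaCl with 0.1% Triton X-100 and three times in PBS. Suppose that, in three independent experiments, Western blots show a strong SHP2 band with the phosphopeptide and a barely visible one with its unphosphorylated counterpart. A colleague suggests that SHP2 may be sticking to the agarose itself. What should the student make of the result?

Let's draw the two beads side by side. Both have the same agarose, linker, peptide density and block, and both see the same lysate and washes. SHP2 could stick to agarose, and our mild washes might leave some behind, but it would do so in both tubes. To explain the strong band, adsorption would have to be many times greater on one of two otherwise matched resins. The barely visible control band gives us an approximate ceiling on that background.

Now we ask what else the ingredients do. Cysteine caps spare maleimides and leaves a small zwitterion on both resins. Triton reduces hydrophobic sticking, while PBS contains phosphate that can compete weakly for phosphotyrosine pockets, which would shrink our difference. The peptide's own phosphate adds negative charge, so could we have made an ion exchanger? That would require a small charge difference to hold SHP2 through six washes at physiological salt. Recognition by SHP2's SH2 domains, which are built to bind phosphotyrosine in motifs like this, is far likelier.

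Could the overnight incubation change the bait? Phosphatases, including SHP2 itself, could remove phosphate, but we have inhibitors and cold, and any loss would weaken the strong band. Vanadate, if included, acts at the catalytic site and leaves SH2 binding available. Kinases might phosphorylate a little control peptide, but that too would narrow the gap. Neither process could create the contrast we see.

So we take the result as it stands: this PZR motif recruits SHP2 from lysate in a phosphorylation-dependent manner, without needing endogenous PZR. The unphosphorylated resin already answers the colleague, and a cysteine-only resin would merely help show where the faint band comes from. Direct SH2 binding is the likeliest mechanism, although claiming it would take purified SHP2.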